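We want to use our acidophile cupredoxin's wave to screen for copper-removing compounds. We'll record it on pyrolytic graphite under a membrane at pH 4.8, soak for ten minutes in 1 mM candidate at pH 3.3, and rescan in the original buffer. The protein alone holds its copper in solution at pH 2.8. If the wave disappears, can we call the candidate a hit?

Your treatment also acidifies a surface-bound protein, and solution stability can't vouch for that. An electrode can make otherwise harmless acid permanently damaging, probably by distorting the molecules adsorbed on it.

This cupredoxin on graphite loses nearly all its signal by pH 3.5 with no compound present, and doesn't recover at 4.8. Even inert candidates would therefore look like hits.

Consider that soak irreversible until you have mapped the electrode's usable range. Run compound-free soaks at gradually lower pH, each on a fresh film, and compare baseline-subtracted peak areas before and after at 4.8. Screen only where recovery equals that after identical swaps at constant pH. If pH 3.3 is essential, do the incubation in a cuvette, and follow the copper site's visible absorption against a compound-free blank, checking that any bleaching isn't merely reduction.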